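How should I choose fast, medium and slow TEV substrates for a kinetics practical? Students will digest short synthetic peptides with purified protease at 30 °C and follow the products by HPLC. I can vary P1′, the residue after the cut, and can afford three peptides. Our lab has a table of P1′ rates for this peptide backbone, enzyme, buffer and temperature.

Best answer: You would be predicting rates from someone else's measurements, and such predictions lean toward the conditions that produced them. A dose of the oxidant diamide that only delays bacteria in broth, for instance, can stop all growth on agar.

TEV tables can mislead in that way inside cells. A site against a folded domain may stay mostly uncut, probably through poor access, and a normally tolerated P1′ methionine can then nearly abolish cleavage.

That error needs a difference between the calibration and the application, and you have none. Your table describes these very peptides in this very reaction. Take glycine as the fast substrate, pick two residues with well-separated lower rates, and set the sampling times from the listed values.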